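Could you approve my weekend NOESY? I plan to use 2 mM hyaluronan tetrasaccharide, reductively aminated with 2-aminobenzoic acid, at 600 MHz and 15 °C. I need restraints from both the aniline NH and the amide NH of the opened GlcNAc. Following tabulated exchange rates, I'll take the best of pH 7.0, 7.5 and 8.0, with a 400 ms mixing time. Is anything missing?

**Reply.** Look at where your trial range comes from. When a prediction built on other substances sets both ends of a search, every trial inherits their behavior as an assumption. Colloid chemists meet this when clumping coated beads with polymer: doses scaled from long chains can be so inadequate for short ones that every tube stays dispersed.

Your three samples also lie on one side of the target. The aniline NH probably exchanges by protonation even in mild alkali, while the amide probably withstands more base than the tables imply. You would mistake the best of three for the optimum and could lose weak NOEs.

For this compound the reported optimum is pH 9.4, with the amide still giving restraints. Buffer and temperature may move it, so take 1D spectra from pH 6 to about 10 at 15 °C in 95% H2O/5% D2O, using finer steps past 8.5. Spend the weekend wherever the poorer NH signal is strongest. Also assign proton and carbon shifts there and at pH 6, since agreement supports using the structure across that range.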